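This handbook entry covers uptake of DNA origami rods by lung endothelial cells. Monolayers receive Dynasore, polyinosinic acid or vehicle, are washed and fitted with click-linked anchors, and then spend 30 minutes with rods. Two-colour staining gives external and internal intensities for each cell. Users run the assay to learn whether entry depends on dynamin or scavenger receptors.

The drugs reach the cells before the rods attach. Pretreatment can reduce binding even with covalent anchors, so plan for both intensities to fall.

1. Titrate each drug against viability and binding, because the usable range may be narrow.
2. Standardise buffer and treatment order, and probe anchors with a fluorescent complement, because loading may change.
3. Confirm that unpermeabilised cells lack the internal colour, or external rods will be miscounted.
4. Subtract background and calculate treated/vehicle separately for surface (S) and internal (I) signals, because the dyes differ.
5. Compare I with S. This is the essential step, since I alone includes lost attachment. Suspect impaired entry when I is well below S.
6. Check that treated cells fall beneath an internal-versus-surface curve from vehicle cells given graded rod doses, because uptake is not proportional to binding.
7. Verify assignments with another anchor, unanchored rods and binding at 4 °C, to expose attachment effects.

Evidence across cell types and shapes is thin, so measure S in every run.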